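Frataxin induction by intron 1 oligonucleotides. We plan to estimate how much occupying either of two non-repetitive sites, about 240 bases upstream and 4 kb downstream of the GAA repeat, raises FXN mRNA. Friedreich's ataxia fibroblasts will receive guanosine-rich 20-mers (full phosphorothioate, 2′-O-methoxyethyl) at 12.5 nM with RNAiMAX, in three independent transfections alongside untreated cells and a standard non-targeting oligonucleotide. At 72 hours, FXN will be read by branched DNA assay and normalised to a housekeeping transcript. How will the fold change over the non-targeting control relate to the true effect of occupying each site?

Phosphorothioate oligonucleotides bind many cellular proteins in a sequence-dependent way, and guanosine-rich ones are especially prone to this, partly through quadruplex formation. They can therefore alter transcripts without pairing at their intended sites, even at nanomolar doses when transfected. A standard non-targeting control does not share these motifs, so it cannot subtract their effects, and both test sequences could agree for the same wrong reason. The fold change will combine occupancy with any indirect effects, and could show induction even if occupancy does nothing. Before attributing it to either site, we need mismatched controls preserving the guanosine runs and, ideally, cells lacking the binding site, where genuine on-target induction should disappear.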